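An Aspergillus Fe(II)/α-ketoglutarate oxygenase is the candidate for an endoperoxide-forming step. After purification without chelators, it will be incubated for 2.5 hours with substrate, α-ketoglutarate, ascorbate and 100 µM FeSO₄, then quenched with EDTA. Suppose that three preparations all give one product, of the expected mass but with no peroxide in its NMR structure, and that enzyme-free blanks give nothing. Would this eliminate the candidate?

The blanks never contain the fragile molecule whose fate is in question. When a procedure transforms such a molecule, it does so reproducibly, and controls lacking that molecule stay clean. In PCR assays of bZIP60 splicing, unspliced template can generate a spliced-size product, probably because of hairpins, while template-free tubes show nothing.

Here the enzyme may make the endoperoxide, only for unbound Fe(II) to convert it into an isomer, probably by O–O cleavage. EDTA added afterwards cannot reverse that. The evidence for this is limited to one enzyme, but it means that the right candidate could be discarded.

The deciding assay contains no added iron, since copurified metal can be enough for catalysis. Use about 10 µM enzyme with 250 µM substrate, and include 100 µM FeSO₄ only in a second reaction for comparison. Quench both without acid. If omitting iron reveals a product of equal mass but different retention time, determine that structure before judging the candidate.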